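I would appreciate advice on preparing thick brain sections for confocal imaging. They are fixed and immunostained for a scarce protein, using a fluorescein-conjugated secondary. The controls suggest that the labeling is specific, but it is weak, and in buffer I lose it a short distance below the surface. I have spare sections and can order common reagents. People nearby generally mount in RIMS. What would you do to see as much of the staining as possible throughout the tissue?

Start with a medium containing less iohexol than RIMS. Iohexol, sold as Histodenz, suppresses the fluorescence of fluorescein and other xanthene dyes, and the effect increases with concentration. Related iodinated agents share the problem. RIMS contains roughly 80-88% w/v, whereas OPTIClear uses 32% and relies on additional solutes to match the tissue's refractive index. Expect a smaller loss, though still some.

To prepare 10 mL, combine 2.05 mL 2,2'-thiodiethanol (TDE), 2.0 g N-methylglucamine and 3.2 g iohexol with a little water. Bring the pH to 7-8 using hydrochloric acid, then top up. Gently shake washed sections in three or more volumes at 37 °C for about six hours. Use that solution for mounting, image soon afterward, and store in PBS.

The benefit depends on the dye, so test both media on your spares. With acquisition settings locked, measure the same superficial structures before and after immersion. Retention equals (signal − background in medium)/(signal − background in buffer). Then inspect your deepest plane, and consistently use the brightest option that reaches it. For thin, delipidated sections, include iodine-free 47% TDE as a candidate.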